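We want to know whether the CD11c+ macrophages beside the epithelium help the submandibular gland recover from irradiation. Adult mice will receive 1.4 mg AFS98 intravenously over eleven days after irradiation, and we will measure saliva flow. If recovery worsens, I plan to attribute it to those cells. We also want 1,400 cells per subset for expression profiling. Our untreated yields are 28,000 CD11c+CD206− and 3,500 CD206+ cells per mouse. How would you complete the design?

Your attribution depends on which cells the antibody removes in your hands, so establish that first. Both subsets need CSF1R during development, but established cells can respond differently to a short blockade. CD11c+ cells are heavily depleted. CD206+ cells can be relatively spared on your schedule, yet are markedly reduced under another regimen, and the disagreement between labs remains unexplained.

1. Confirm that your baseline sorted yields come from mice of the same age, since the balance of subsets changes after birth.

2. Draft the budget with heavy loss of both, using an assumed retention of 0.05–0.2. At 0.05, each mouse supplies 1,400 CD11c+ and 175 CD206+ cells.

3. Calculate required cells × safety factor ÷ treated yield, and round up. A factor of 1.5 gives two and twelve mice, so reserve twelve per profiling replicate. Size the saliva groups separately.

4. Before committing animals, pilot the full schedule in a few irradiated mice given AFS98 or isotype. This decides both your budget and your claim. Count each subset per gland, because totals hide the minority and percentages inflate survivors. Recalculate from the treated yields. A CD206+ retention of 0.8, for instance, would make the CD11c+ cells limiting.

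5. Stain pilot sections for IBA1 with CD163, looking around vessels and nerves. CD206+ cells may be released poorly by digestion, so flow alone cannot establish their loss.

6. If counts and imaging both show sparing, compare blockade with removal of both subsets, using an established genetic macrophage ablation model. A shared saliva defect implicates the CD11c+ cells, although CD206+ cells could still contribute. If your antibody depletes both, you cannot assign the defect to either one.

Remember that surviving cells may be transcriptionally altered even at normal numbers. Repeat the pilot if you extend dosing or change the age of the mice.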